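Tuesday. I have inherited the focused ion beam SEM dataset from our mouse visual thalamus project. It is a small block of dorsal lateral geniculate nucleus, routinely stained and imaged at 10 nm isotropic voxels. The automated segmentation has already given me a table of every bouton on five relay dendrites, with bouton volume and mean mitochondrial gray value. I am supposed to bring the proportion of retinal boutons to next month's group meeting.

I could threshold those two columns this afternoon, but what else would land in the big, pale corner of the plot? Interneuron dendritic terminals, the F2 boutons, could. They are about as large as retinal boutons, and their mitochondria are not reliably dark. Milling with an ion beam does not change that, and I can't assume I will resolve vesicle shape or synaptic symmetry. A volume threshold would also throw away small retinal boutons.

So I will ignore size and page through each bouton, marking its mitochondria pale, dark, ambiguous or absent. The empty ones still belong in my total. I will look along their axons, where I expect mostly dark mitochondria.

The real work is asking whether anything synapses onto each pale or ambiguous bouton. I need to cover the whole membrane, and reslicing in three planes will help. If it receives a synapse as well as making one, it is F2, however pale it looks.

Then I trace whatever is left. Reaching a dendrite with presynaptic sites means interneuron. Reaching an axon whose mitochondria stay pale puts the bouton in my accepted count, R. Anything unclear or cut off goes into U, which could be large in such a small block.

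With N boutons overall, my slide will show a putative retinal fraction from R/N to (R+U)/N, labeled as classification uncertainty only. I will break it down by branch order and dendrite type, and list how many pale boutons turned out to be F2.

Before that, I should revisit the triads. Wherever I have one "retinal" bouton synapsing on another, I have probably mislabeled the recipient.

I don't know how much all this will move the answer. The evidence is slim and other labs disagree, so I can't borrow a correction factor. I will shuffle mitochondrial crops from confirmed interneuron terminals among others and score them blind. If I run out of time, the slide must say "putative retinal boutons, which may include interneuron dendritic terminals."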